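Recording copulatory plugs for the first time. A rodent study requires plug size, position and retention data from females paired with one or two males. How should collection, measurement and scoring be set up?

Use filmed matings and a fixed collection time, with separate females for size and retention, because removing a plug ends its retention record. These settings suit mice, so pilot them on five or six females, especially in another species.

1. Pair an oestrous female with an experienced male rested for about a week. Film under infrared with minimal bedding so that dropped plugs are visible, and record intromissions and ejaculation times.

2. Allow one ejaculation per male. In two-male trials, introduce the second after a fixed delay, such as 30 minutes, and give single-male controls matching handling and timing.

3. For size, euthanise at a fixed interval, such as 30 minutes after the final ejaculation. Open the vagina lengthwise and photograph the plug in place with a scale, since pulling it out can tear it.

4. Record position as distance from the cervix, and score the cervical seal as complete, partial or absent.

5. Lift the plug out, blot it consistently and weigh it immediately to 0.1 mg. Measure length and width, note damage or difficult removal, and weigh cage fragments separately. Freeze at minus 80 °C for any molecular work.

6. For retention, inspect at set times, such as 0, 4, 8, 24 and 48 hours, scoring the plug as intact, partial or not visible. Deep plugs are easily missed and probing can loosen them, so dissect separate groups at each time if you need certainty or remaining mass.

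7. Score photographs blind, with a second observer repeating about 20%. Treat loss as occurring between checks, account for repeated use of males, and keep females with a confirmed ejaculation but no plug in the dataset.

After two males, label pieces by position and record their separate and total masses. Ejaculates can fuse or replace each other, so even after a clean split, the cervical piece may contain both males' material. Confirming origin needs a marker, such as strain-specific protein variants. For split or possibly mixed plugs, enter each male's plug mass as missing, but keep them in the retention data, marked unconfirmed if judged by eye. Take each male's plug size from his single matings instead. If displacement is the main question, add a group in which the second male intromits but is removed before ejaculating.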